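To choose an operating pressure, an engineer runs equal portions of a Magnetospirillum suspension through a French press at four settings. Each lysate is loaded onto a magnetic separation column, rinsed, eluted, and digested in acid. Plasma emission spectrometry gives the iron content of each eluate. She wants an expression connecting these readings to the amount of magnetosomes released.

Ordinarily, eluted iron is equated with yield, but magnets also retain unbroken cells, so gentler pressures can look misleadingly productive.

Start with one unit of cellular iron, of which a fraction f, roughly 0.25–0.45, is magnetite. If a fraction u of cells survives, released crystals contribute f(1 − u). Survivors, recovered k times as efficiently, contribute ku. The reading is therefore inflated by 1 + ku/[f(1 − u)].

Obtain u from stained cell counts before and after pressing, evaluate k from 0 to 1, and credit no advantage within that range. Check this unvalidated estimate by disrupting and repurifying an eluate beside a control that is only repurified.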